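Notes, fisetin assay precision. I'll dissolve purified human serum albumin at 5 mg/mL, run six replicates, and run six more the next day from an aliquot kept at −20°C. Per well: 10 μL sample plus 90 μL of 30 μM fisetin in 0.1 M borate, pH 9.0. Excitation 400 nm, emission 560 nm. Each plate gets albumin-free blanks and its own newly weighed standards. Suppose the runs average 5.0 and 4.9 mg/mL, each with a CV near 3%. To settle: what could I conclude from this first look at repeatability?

My second run differs from the first by a freeze and thaw as well as by the day, so I wonder whether storage could alter the albumin. Fisetin's signal depends on binding to folded protein, and fresh standards would not cancel damage confined to the stored aliquot. But albumin is a robust, disulfide-stabilised protein, and one night at −20°C at 5 mg/mL is mild treatment. A loss large enough to matter, say 5–10%, should show up as a lower second mean unless a calibration error happened to offset it. I see only 2%, so I have no reason to suspect meaningful damage.

Does that 2% need explaining at all? A 3% CV means a standard deviation of about 0.15 mg/mL, so with six wells per run the standard error of the difference is roughly 0.09 mg/mL. A gap of 0.1 mg/mL fits that scatter, even before I allow for weighing new standards and fitting a new curve. Each plate's own blanks and standards should take care of daily changes in reagent and reader response.

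I can conclude that the assay shows good preliminary repeatability for purified albumin at 5 mg/mL, with a within-run CV near 3% and two separately calibrated runs agreeing within about 2%, with no evident effect of overnight freezing. Two runs don't give me a firm between-day CV, and the result applies to this concentration and this clean solution, but it is a sound first look.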